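A signal shared by several components overstates any one to which it is wholly assigned, and a blank helps only if it reproduces the others.

When polymer is grafted onto dissolved cellulose, for example, separate crosslinked particles can form alongside. Precipitating the cellulose encloses them, and washing cannot dislodge them. Infrared analysis then treats their polymer as attached, greatly exaggerating the success of the reaction.

Silicone strips used to measure tissue contaminants also acquire a passenger, in this case contaminated fat. Uptake varies among organs, so a common correction distorts comparisons, and each strip needs its own. In both examples the interference travels inside the specimen.

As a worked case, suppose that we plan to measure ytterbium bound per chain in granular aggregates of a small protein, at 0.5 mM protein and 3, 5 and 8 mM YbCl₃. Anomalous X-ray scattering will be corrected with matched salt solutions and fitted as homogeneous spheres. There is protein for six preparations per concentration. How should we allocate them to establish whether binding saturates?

Every replicate would convert all the metal in an aggregate into bound metal, and averaging cannot remove a shared bias. The protein stands where the cellulose or silicone stood, with salt as the possible passenger. In peptide aggregates, homogeneous fits can overestimate binding roughly tenfold after subtraction, probably through accumulated salt. For this protein that is only a suspicion, but salt uptake rising with concentration could conceal saturation.

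A reasonable allocation is three preparations for scattering and three for washed pellets, measuring ytterbium by ICP-OES and protein by ultraviolet absorbance. Fit spheres containing protein–ytterbium complex, a separate YbCl₃ phase and water, letting the salt fraction vary for each sample. Take stoichiometry from the complex alone. If salt matters, the pellet ratios should fall well below the homogeneous estimates. Wherever chi-squared scarcely changes with the fitted ratio, judge saturation from the pellets.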